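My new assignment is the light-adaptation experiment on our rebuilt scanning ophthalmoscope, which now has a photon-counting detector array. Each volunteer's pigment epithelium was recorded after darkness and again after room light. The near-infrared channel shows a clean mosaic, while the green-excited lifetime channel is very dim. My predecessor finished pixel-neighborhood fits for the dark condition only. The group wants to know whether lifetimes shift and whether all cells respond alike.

The mosaic gives me a mask that I can align to the green channel using vessels. After dropping partial cells and one-pixel borders, I'll pool raw counts per cell and fit two exponentials by maximum likelihood wherever I have at least 300 photons.

If I did that only for room light, though, I could manufacture a response. I should expect pooling itself to raise the amplitude-weighted mean lifetime, conceivably because small neighborhoods barely sample late arrivals. So both conditions go through both pipelines, and I compare conditions only within a pipeline.

That also gives me paired differences for this detector. I need them, since retinal support is thin and reports from other groups conflict. A flat plot of lifetime against brightness wouldn't rule out an offset. Thinning cell histograms to neighborhood counts and swapping estimators will tell me more.

For individual responses, even pooled amplitudes and time constants are too unstable. I'll calculate phasors from each histogram h(t): g = Σh(t)cos(ωt)/Σh(t) and s = Σh(t)sin(ωt)/Σh(t), where ω is 2π times the pulse rate. Forward versus backward scans will show my noise floor.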